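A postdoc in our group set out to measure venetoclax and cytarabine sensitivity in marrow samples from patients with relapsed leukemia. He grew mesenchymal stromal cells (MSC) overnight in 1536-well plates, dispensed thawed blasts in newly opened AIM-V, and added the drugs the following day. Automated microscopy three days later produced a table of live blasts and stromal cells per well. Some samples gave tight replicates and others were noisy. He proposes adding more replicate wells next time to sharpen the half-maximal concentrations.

Counts like these come from software outlining individual nuclei, which works only while the cells remain spread out. Primary blasts added in fresh serum-free medium can cause the MSC beneath them to detach and gather with the blasts into dense clumps. Stromal counts then fall and blast counts scatter. Extra replicates would be exposed to the same failure, so they would not rescue the estimates.

He should first see whether the noisy samples have low MSC counts in their vehicle wells, and look for holes and clumps in the images. Strongly detached screens must be redone. The most useful change for all later runs is to deliver the blasts in medium that MSC have already conditioned.

About six days ahead, he should put MSC into separate dishes of growth medium. When they are about 70% confluent, three days before the thaw, they get a PBS rinse and a change to AIM-V. On the eve of the thaw, each assay well receives 900 washed MSC in 4 µL of fresh AIM-V.

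The next day, he collects the three-day medium and centrifuges away any floating MSC. The blasts go straight into this undiluted supernatant at 2,500 cells per µL. He gently dispenses 2 µL into each well without aspirating, so conditioned medium forms one third of the 6 µL. He waits 24 hours, adds the drugs in the smallest practical volume, and images after a further 72 hours. Cocultures need inspection both before dosing and at readout, because an occasional layer will still lift.

Nobody knows why this helps, and experience is limited to one immortalized feeder line. He can verify it with his own feeders by splitting several samples between fresh and conditioned AIM-V. For pairs in which both layers stay attached, final viability and half-maximal concentrations should differ no more than independent repeats usually do.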